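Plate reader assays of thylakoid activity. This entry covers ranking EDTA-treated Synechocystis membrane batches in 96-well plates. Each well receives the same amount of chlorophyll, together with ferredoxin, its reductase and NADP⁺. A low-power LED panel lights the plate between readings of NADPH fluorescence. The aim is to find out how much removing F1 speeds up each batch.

1. Strip thoroughly with 10 mM EDTA, then wash into 10 mM MgCl₂. Stripping relieves proton backpressure but also detaches phycobilisomes, so dimly lit wells would understate the benefit.
2. Incubate every batch, including controls, with purified phycobilisomes for 20 minutes in darkness, then pellet. This step is decisive, because restoring light capture turns a gain of about one third into roughly twofold.
3. Increase the addition until fluorescence slopes stop steepening, since matched chlorophyll does not mean matched antennae.
4. Include reconstituted, unstripped wells containing 5 µM FCCP to show the fully uncoupled rate.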